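A maize geneticist would naturally assume that a mutation restoring pollen fertility must appear in every fertile descendant. However, new restoring mutations arise at other genes, and each cross selects for them. A search that insists on complete agreement can therefore discard the correct gene over one plant.

Brain imaging software makes a similar demand, analysing only locations bright enough in every participant. If EEG equipment darkens one person's scan, a stretch of healthy cortex can disappear from the group map. The mechanisms differ, but in both a lone exception overrules all the other evidence.

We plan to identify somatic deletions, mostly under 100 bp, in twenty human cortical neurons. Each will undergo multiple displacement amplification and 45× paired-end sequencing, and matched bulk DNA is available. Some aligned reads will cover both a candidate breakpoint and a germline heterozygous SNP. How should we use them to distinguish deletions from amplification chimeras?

The task is to turn several fallible observations into one verdict. Requiring them all to agree is tempting, but makes each another chance to lose a true case. A real deletion should leave no reference reads on its haplotype, yet mismapping and mis-clipping produce a few. These act like the odd plant or the dark scan, and forbidding them removes about 30% of true deletions, making the neurons seem less mutated than they are.

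The right allowance is particular to these data and applies in only one direction. Require two or more supporting reads, tolerate one non-supporting read on the deletion haplotype, and accept no supporting reads on the other. Next, for each cell, divide the number of candidates with c supporting reads by the number of positions with c phaseable reads. Fit this rate as k1 + k2·exp(−k3(c−2)), with nonnegative parameters, where the decaying term represents errors. Exclude cells whose rate does not decay. In the rest, use the smallest support threshold at which errors, summed from there upward, fall below 10% of the total.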